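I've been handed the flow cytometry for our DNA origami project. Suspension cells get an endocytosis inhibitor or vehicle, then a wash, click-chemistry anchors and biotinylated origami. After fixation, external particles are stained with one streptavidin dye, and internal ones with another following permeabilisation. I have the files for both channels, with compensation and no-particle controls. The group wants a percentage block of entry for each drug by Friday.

My first thought is to gate for cells that are bright outside and dim inside. But that assumes they bind origami as well as ever. Pretreatment can lower attachment even with click anchors, so I should expect a shift down both axes, which that gate would miss. Quoting the internal drop alone could also exaggerate the block.

I'll take compensated medians for single cells and subtract the no-particle background. Then S is treated over vehicle for the surface channel, and I is the same ratio for the internal channel. An internal ratio far below S suggests impaired entry. Similar ratios leave poor attachment as an explanation.

Can I just report 1 − I/S? Only as a rough guide, since uptake doesn't scale proportionally with binding. I'll request an origami dilution series in vehicle and see whether drugged cells contain less at matched surface signal.

The evidence for binding loss is narrow, so I won't guess its size in our cells. Friday's table will show both ratios, with pathway labels marked provisional.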